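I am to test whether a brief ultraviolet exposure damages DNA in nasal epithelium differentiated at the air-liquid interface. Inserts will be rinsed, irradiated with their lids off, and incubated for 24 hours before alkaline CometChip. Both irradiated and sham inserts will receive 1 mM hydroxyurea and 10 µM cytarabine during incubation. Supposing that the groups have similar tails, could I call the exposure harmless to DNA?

Most people would ask whether plastic blocked the light, but the lids will be off. What bothers me is that my sham is a drug treatment, with nothing untreated beside it. A control that inflicts the measured injury makes further injury hard to see. In transfection work, a supposedly benign fluorescent tag can kill vulnerable cells, so a toxic protein looks mild against it.

My inhibitors could likewise fill the shams with breaks, and I would wrongly clear the exposure. Similar tails would be inconclusive.

Differentiated bronchial cultures tolerate less trapping than monolayers, for unknown reasons, and this recipe raises their background. A quarter of it still reveals benzo[a]pyrene from about 0.57 µg/cm². For nasal tissue and ultraviolet, I have only a suspicion, which shams with and without inhibitors should settle. I'll titrate downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine, including full strength and zero. Before interpreting a null, I want a nontoxic level that keeps shams near 20% tail DNA and reveals a known damaging ultraviolet dose.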